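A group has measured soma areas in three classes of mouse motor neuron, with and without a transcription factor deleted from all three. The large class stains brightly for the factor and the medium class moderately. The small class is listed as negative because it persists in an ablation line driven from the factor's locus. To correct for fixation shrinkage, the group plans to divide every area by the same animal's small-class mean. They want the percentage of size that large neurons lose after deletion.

Cells persist whenever toxin output stays sublethal, so small neurons may still express and need the factor. Since size follows expression, deletion could shrink them further.

If large cells retain a fraction L of their area and small cells retain S, the normalized knockout-to-control ratio is L/S. The reported loss, 1 − L/S, understates the true loss whenever S is below one. Equal proportional shrinkage vanishes entirely.

Precedent is limited, so measure small-cell mRNA by fluorescent in situ hybridization against knockout tissue. If it is present, abandon this reference and compare absolute areas from matched regions processed together.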